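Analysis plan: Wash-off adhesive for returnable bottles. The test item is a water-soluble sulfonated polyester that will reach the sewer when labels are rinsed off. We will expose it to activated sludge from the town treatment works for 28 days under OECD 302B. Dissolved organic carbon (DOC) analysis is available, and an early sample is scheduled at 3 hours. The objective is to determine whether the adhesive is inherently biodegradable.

The usual analysis accepts 70% DOC loss as biodegradation provided little disappears in the first 3 hours. That early check cannot detect carbon leaving solution later. In urban sludge, a soluble sulfonated polyester can satisfy both conditions while oxygen uptake shows only about a third biodegraded. Our primary endpoint will therefore be oxygen uptake, measured in the same set of bottles as DOC.

**Preparation.** We will aerate the sludge overnight and wash it by three centrifugations at 6,000 RCF for 15 minutes each. Test bottles will contain 100 mg/L solids and adhesive at 32 mg/L DOC in pH 7.2 mineral medium, within the required 2.5–4 mg solids per mg DOC.

**Incubation.** Sealed pressure-sensor bottles with NaOH traps will hold enough headspace oxygen for the adhesive plus 1–1.3 mg per mg solids. Duplicate tests, sludge blanks, a benzoate reference and toxicity controls will run in darkness at 22–25 °C for 28 days. Initial and final DOC samples will be centrifuged at 6,400 RCF for 15 minutes and filtered at 0.45 μm.

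**Validity.** The reference must reach 60% degradation within 14 days, and blanks must consume at most 150 mg O₂/L. Replicate relative standard deviation must not exceed 20%, final pH must be 6.0–8.5, and leak and sulfite checks must pass.

**Calculations.** Biodegradation (%) is 100 × (test oxygen uptake − blank uptake) / theoretical oxygen demand of the dose. Removal (%) is 100 × (1 − final DOC / initial DOC), using blank-corrected values. Uptake normally stays below the theoretical demand because some carbon becomes biomass.

**Decision.** We will call the adhesive inherently biodegradable if oxygen uptake reaches 60%. If it falls short despite high DOC loss, we will confirm that oxygen was not limiting, withhold the pass and report the excess as removal without demonstrated mineralization.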